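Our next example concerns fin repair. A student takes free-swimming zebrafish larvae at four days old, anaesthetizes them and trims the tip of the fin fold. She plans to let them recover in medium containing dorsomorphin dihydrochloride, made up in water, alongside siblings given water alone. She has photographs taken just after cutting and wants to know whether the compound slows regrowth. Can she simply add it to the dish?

Yes, she can. You may remember that late blastula embryos should be dechorionated before receiving this salt, because leaving the chorion on reportedly blunts dorsalization at 10 μM. But her animals are swimming freely. They have hatched, so there is no chorion to remove or to blame for a weak response. She should add a tolerated dose to the medium and compare regrowth with the controls at the same time after cutting. As with any inhibitor, attributing a difference specifically to BMP will take independent evidence.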